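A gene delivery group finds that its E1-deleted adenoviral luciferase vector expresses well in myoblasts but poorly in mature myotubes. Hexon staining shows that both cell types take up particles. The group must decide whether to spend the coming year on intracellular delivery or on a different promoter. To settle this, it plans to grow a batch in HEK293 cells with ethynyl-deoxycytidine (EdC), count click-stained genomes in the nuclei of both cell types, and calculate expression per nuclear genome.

The decision depends on whether the genomes are visible before they reach any muscle cell. HEK293 and HER911 cells replicate adenoviral DNA without usefully labeling it with EdC. Nuclei would probably appear empty however well delivery worked, falsely suggesting a transport block and making expression per genome meaningless.

Label the batch with 5-vinyl-2′-deoxyuridine (VdU), at up to 50 µM, between 4 hours after infection and harvest. First confirm on producer-cell coverslips that replication compartments stain, and compare infectious yield with an unlabeled culture. Develop fixed samples for 4 hours at 37°C in PBS containing fresh 50 µM acridine orange–6-methyl-tetrazine. Its intercalation provides the fast reaction that common tetrazine dyes lack.

Next, measure the labeled fraction on glass as f = click-positive hexon spots ÷ all hexon spots, taking the cutoff from unlabeled particles stained alike. If f is near zero, nuclear counts cannot be interpreted. Otherwise, apply the same batch to both cell types, with unlabeled-vector controls for nuclear background. Fewer nuclear genomes in myotubes would point toward delivery, while similar counts with weaker luciferase would point toward expression.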